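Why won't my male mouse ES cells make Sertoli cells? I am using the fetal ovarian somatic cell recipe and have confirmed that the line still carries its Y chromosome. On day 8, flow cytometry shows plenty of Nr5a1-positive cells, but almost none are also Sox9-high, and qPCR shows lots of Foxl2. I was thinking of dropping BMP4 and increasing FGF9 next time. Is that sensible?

This pattern arises because the recipe steers gonadal cells toward ovarian fate even when they carry a Y chromosome. Inhibiting WNT redirects them. On day 4, change to 20 μM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KnockOut Serum Replacement. Use the full dose, since lower ones are unproven.

Even 100 ng/mL FGF9 will not replace the inhibitor. Keep BMP4 despite its ovarian role in embryos, because functional Sertoli-like cells form with it present. Around day 8, look for Nr5a1-high, Sox9-high cells and increased Amh against an untreated control.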